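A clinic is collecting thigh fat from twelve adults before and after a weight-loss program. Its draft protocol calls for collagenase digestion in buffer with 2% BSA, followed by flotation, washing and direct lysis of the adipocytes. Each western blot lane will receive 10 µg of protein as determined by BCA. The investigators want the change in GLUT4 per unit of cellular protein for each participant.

Begin with what enters the tube. Floating cells bring cellular protein C and residual albumin A. BCA reports their sum, so with f = A/(C + A), a lane holds 10 × (1 − f) µg of cellular protein. The membrane stain also counts albumin, giving:

observed expression ≈ true expression × (1 − f).

The measured fold change is therefore multiplied by (1 − f after)/(1 − f before), which cancels only if contamination is equal. Moreover, C is small, while every microliter of digestion buffer supplies 20 µg of albumin. Antibody bound to that albumin at 60–65 kDa can add a second error by resembling GLUT4 at about 54 kDa.

Both errors vanish when A is zero. Three additional washes cannot be trusted to achieve that, so BSA should never be added:

1. Combine 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin at pH 7.4 with 0.05% collagenase I.
2. Agitate minced tissue in this solution at 37°C for 45–60 minutes, and pass it through 250 µm nylon.
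3. Rinse the floating layer three times with DPBS containing 5 mM glucose and 50 µg/mL gentamicin.
4. Mix cells 2:1 with 1% SDS plus protease inhibitors, spin at 14,000 × g for 10 minutes, and recover the aqueous layer, avoiding fat.
5. Run 10 µg, record total protein directly after transfer, and divide GLUT4 by it.
6. Verify proportionality over 2.5–20 µg. Each lane's fraction of the summed signal should roughly equal its fraction of the summed load.

The algebra says nothing about cell survival. Yield appears to hold up, on scant evidence, so isolate one biopsy both ways, compare recovery and blot for BSA. Culture and functional assays require their own validation.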